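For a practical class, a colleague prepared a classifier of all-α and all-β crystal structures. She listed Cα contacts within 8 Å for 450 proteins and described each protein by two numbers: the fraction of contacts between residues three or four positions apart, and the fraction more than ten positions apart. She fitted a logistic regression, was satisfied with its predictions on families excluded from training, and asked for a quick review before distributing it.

Her two features record separation along the sequence, so they retain the difference between local helical contacts and more distant strand pairing at 8 Å. That radius causes trouble when proteins are summarised by mean degree and mean clustering, which overlap between the classes until the cutoff is tightened to around 5.5 Å. She uses neither quantity, so there is no reason to rebuild her contacts. Her validation is also appropriate. She should distribute the exercise as planned, stating the radius and the held-out accuracy for each class.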